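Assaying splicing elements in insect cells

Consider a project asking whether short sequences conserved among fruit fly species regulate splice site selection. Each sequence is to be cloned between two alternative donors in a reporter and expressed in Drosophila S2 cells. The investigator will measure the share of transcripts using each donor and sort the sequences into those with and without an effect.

The sorting requires a trustworthy zero. In human 293T minigenes, inserts chosen for neutrality yield differing ratios, and some suppress the intron-proximal donor, so one control can conceal a real suppressor. The extent of this in fly cells is an open question, which several controls let you examine directly. The approach displays disagreement, without any established gain in accuracy.

Assay six to nine unrelated, equal-length controls, screened for exonic and conserved intronic motifs, alongside the candidates. Base each verdict on the control average, the range across controls and the most suppressive control.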